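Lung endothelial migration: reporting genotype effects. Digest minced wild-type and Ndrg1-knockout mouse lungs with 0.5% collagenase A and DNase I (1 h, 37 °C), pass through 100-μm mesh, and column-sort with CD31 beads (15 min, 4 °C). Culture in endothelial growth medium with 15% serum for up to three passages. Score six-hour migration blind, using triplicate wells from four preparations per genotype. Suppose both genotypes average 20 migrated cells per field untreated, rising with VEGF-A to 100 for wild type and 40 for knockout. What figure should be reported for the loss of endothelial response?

Your count registers any cell that migrates, so it matters what else is in these cultures. Fibroblasts and pericytes can survive a single CD31 sort and expand in 15% serum. They could contribute to the untreated count, but they respond weakly to VEGF-A over six hours, so the increase above baseline should be largely endothelial.

If Ndrg1 made no difference, similarly contaminated cultures would show similar increases, because equal dilution shrinks both responses proportionally. To turn an increase of 80 cells into 20 through contamination alone, the knockout cultures would need roughly a quarter of the wild-type endothelial fraction, averaged over four preparations. That is a large, genotype-specific bias for identically sorted, early-passage cells, and it should be visible as spindle-shaped overgrowth. Nothing here suggests it, and the matching baselines offer some reassurance. VE-cadherin staining would document purity, but contamination is an unlikely explanation.

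Report a 75% loss of VEGF-A-induced migration, calculated as (80 − 20)/80 after subtracting each genotype's untreated count. Give the underlying counts too, which show fivefold stimulation in wild type and twofold in knockout. Comparing 40 directly with 100 gives 60%, but that includes basal migration and understates the loss of response.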